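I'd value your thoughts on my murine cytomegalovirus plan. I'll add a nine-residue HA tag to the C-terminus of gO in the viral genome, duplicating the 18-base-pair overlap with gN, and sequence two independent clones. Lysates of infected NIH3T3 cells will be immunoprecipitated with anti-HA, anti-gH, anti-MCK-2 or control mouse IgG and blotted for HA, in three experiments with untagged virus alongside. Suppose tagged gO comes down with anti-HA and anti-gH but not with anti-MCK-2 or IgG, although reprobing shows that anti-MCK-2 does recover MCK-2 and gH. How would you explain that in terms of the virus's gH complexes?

Let's draw gH, with its partner gL, in the middle of the board and put gO on one side and MCK-2 on the other. Anti-HA recovers tagged gO, so we know it is expressed and detectable. Anti-gH recovers it too, so we connect gO to gH. Anti-MCK-2 recovers MCK-2 and gH, so we draw that connection as well. If all of them routinely occupied one complex, that last precipitate should also contain gO, and it does not.

Could we be missing a shared complex? The MCK-2 antibody might be unable to reach its epitope when gO is present, or it might recover too little gH for accompanying gO to show. The reprobe tells us that it does capture gH-associated MCK-2, so masking would require a second, selectively hidden population. That is possible but less economical. Provided the recovered gH band is substantial, weak recovery could conceal only a minor shared fraction. Blotting the anti-HA precipitate for MCK-2 would check this from the other direction.

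Could the tag have created the separation? It would have to abolish association with MCK-2 while preserving binding to gH, which is a rather particular effect for nine terminal residues. We have also protected gN by duplicating the overlap, and independent sequenced clones make an accidental mutation unlikely. The IgG and untagged controls address nonspecific recovery and band identity.

We would therefore explain the result as two alternative gH complexes in infected cells, one containing gO and the other MCK-2, presumably gH/gL/gO and gH/gL/MCK-2. Anti-gH samples both, while anti-MCK-2 samples only the one lacking gO. This parallels the alternative gH/gL complexes of human cytomegalovirus. We are inferring gL from established herpesvirus biology, and showing that both complexes enter virions would require purified particles.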